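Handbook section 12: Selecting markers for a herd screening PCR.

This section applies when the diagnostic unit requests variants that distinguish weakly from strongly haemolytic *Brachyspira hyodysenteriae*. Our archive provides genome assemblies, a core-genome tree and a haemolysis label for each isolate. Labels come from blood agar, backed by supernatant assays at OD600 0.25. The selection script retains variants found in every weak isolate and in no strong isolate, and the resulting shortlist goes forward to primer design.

1. Treat archived weak labels as unresolved. Some strains become strongly haemolytic only at higher density and can carry the variants typical of strong isolates. Just one in the weak group can make the script discard a useful marker.
2. Reassay independent cultures at OD600 0.25 and 0.55, within about 0.05, with matched strong and weak controls. The denser harvest can expose activity that plates and early samples miss. It is not a validated threshold, so go later if activity keeps rising.
3. Begin with isolates outside the main weak subclade, plus one member for comparison, because outlying labels are the most doubtful.
4. Express lysis as 100 × (sample − broth)/(detergent − broth). Dilute saturated samples, since saturation hides differences.
5. Retain a weak label only if the isolate is clearly below the strong reference at each density, after correcting for multiple comparisons. Relabel those that catch up as strong in capacity and flag them as density dependent. Never relabel from genotype, which makes marker selection circular.
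6. Run the script with and without flagged isolates to check the shortlist's stability. If the weak isolates share one lineage, warn the unit that the markers may reflect ancestry alone.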